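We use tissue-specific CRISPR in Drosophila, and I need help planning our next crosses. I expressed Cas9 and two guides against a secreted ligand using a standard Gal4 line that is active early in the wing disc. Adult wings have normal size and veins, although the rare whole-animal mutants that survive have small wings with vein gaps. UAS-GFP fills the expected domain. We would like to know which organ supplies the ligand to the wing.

Most people would now knock the gene out in the fat body or muscle, assuming the disc has been ruled out. However, an early driver can leave functional alleles and miss a defect that a later driver exposes. GFP shows only Gal4 activity, and a secreted ligand can spread from cells that escaped disruption.

Sequence the target in sorted disc cells while the wing is growing, and estimate the fraction p of inactivated alleles, remembering that in-frame edits may still work. With two copies per cell, between max(0, 2p − 1) and p of cells are null. If loss is partial, consider starting with one null allele.

Repeat with an independent disc driver, even a later one, including controls without guides. Score size and veins, concentrating on features formed after onset, and report the fraction affected. If results differ, compare editing efficiencies and expression domains.

Until loss is shown to be nearly complete, report only that this genotype had no detectable defect and that a disc requirement remains possible. Findings differ among labs, so verify this with your own lines.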